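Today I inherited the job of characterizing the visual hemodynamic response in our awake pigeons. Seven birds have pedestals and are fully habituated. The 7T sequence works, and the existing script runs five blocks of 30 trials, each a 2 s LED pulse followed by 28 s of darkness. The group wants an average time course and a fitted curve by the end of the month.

That makes 75 minutes, mostly dark, with nothing at stake. A relaxed pigeon will drift off, and I would be averaging over closed eyelids. Sorting those trials out later could empty my dataset, so I need to prevent them.

I'll get permission to withhold water overnight, with free drinking restored after the session. Each pulse will bring about 0.2 ml to a beak-tip cup for 1 s. The bird needn't earn it.

Does that cost me image quality? It should cost very little, because the pedestal holds the skull while the lower jaw works. Reward activity worries me more, but I would sooner manage that than scan sleeping birds. I'll keep a piezoelectric jaw record and stay within primary visual tissue, defining the entopallium from block one. The remaining blocks get detrended, scaled to each trial's preceding 2 s, averaged, and fitted with a stimulus-convolved double gamma.

I don't know how much signal the water saves. If responses dwindle, I'll check whether drinking did too. Calling anything purely visual would require light-only and water-only probes with eye monitoring.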